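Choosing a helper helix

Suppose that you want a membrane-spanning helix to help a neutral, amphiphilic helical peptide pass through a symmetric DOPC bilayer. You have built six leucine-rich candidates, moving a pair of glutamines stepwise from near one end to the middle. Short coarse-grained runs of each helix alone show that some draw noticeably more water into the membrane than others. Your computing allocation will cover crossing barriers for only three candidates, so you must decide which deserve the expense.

Choosing the three wettest could discard the best helper. Water penetration peaks when polar residues lie at intermediate depth, whereas the barrier generally keeps falling as they approach the midplane. Central residues deplete lipid tails in the core without admitting water, and this depletion appears to ease crossing in itself. Membrane thinning also misses the effect, so the tails must be counted directly.

1. Simulate every candidate and a polyleucine reference in identical bilayers for at least a microsecond, with replicas. Discard candidates that leave the transmembrane state.
2. Calculate T, the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm above or below the membrane center.
3. Calculate W, the mean number of water beads within 2.5 nm laterally and 2.0 nm above or below the center. Inspect the leaflets separately for off-center pairs.
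4. Plot dry disruption, T(reference) − T(design), and wet disruption, W(design) − W(reference), against glutamine depth. Include replica errors, since counts may differ by only a few percent.
5. Rank by dry disruption, and use water to separate similar candidates. Never reject a central design for being dry. Where differences are unresolved, favor the deeper pair.
6. Calculate barriers for the two leaders and, as a contrast, the wettest remaining design. For one fixed peptide, a cheaper check is the free energy of its transmembrane state relative to its adsorbed state, which tracks the barrier linearly.

This ranking is a practical inference, and any weighted combination of the counts needs calibration against your own barriers. Its support comes from limited Martini 2 simulations, and other laboratories report mixed results, so do not skip the last step. Neither count detects direct helix–peptide attraction, which matters if aromatic content or polar patch compactness varies. Recheck the cutoffs for your membrane and model, and do not assume that the order holds for charged, nonhelical or pore-forming peptides.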